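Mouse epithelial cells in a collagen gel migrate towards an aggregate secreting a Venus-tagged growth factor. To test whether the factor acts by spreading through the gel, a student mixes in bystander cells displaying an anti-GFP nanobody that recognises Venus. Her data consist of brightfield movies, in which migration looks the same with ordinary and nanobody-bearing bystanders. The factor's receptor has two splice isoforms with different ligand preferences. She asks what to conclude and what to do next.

**Does unchanged migration show that spreading is unnecessary?**

No. She has no evidence that any factor was removed. A nanobody can trap one tagged ligand and fail with another, even when both tags are compatible. She must image Venus on bystanders near the aggregate and look for accumulation absent from ordinary bystanders.

**What should she do if those cells remain dark?**

She should make them express the receptor isoform that binds her factor, with a separately translated membrane marker, and repeat the imaging. The precedent is EGL-15(5A) in worm muscle, which captures EGL-17 where Morphotrap fails. Success in her culture is not assured. She should also inspect the bystanders, because the receptor could signal or bind other ligands.

**If many cells still arrive, has the new sink failed?**

Not necessarily. Depletion is partial and little ligand may suffice, so even the worm sink displaces only about half its targets. She should quantify Venus within cells that reached the aggregate, comparing sink and control cultures of equal age by Mann–Whitney test. Including stragglers would confuse depletion with distance from the source.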